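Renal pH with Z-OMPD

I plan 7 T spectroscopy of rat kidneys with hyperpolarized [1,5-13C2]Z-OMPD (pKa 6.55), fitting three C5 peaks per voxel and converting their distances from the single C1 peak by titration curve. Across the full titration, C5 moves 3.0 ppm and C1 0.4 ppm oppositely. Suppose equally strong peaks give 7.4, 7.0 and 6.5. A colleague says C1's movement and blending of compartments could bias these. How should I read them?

Protonation exchanges rapidly, so each compartment's peak positions track its deprotonated fraction. The C5–C1 separation changes by 3.4 ppm overall, with C5 supplying most of that. When the C1 signals merge, each C5 peak is measured against their average position, which pulls the calculated pH values slightly together.

Your readings correspond to deprotonated fractions of about 0.88, 0.74 and 0.47, averaging 0.70 for equally strong peaks. The blended C1 is therefore misplaced for each compartment by 0.4 ppm times its departure from that mean, or roughly 0.07, 0.02 and 0.09 ppm. Allowing for this gives approximately pH 7.5, 7.0 and 6.45. The largest error, about 0.1 unit, occurs where the titration curve flattens.

Your colleague's effect is thus small beside the 0.4 to 0.5 unit gaps, and it cannot create three C5 peaks or reorder them. Read them as three distinct environments near pH 7.4, 7.0 and 6.5, with blending contributing about 0.1 unit at most. They plausibly represent cortex and blood, medulla, and urine in the renal pelvis, respectively.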